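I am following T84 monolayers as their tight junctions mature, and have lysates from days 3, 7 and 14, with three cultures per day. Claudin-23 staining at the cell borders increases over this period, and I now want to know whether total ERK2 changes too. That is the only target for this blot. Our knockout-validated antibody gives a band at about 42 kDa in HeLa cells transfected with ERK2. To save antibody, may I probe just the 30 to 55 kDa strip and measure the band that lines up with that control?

A rushed comparison of raw band intensities could mistake unequal loading for a change in ERK2, since older monolayers usually yield more protein. Your choice of strip, however, is sound.

Trimming around a transfected control is risky when the target is an endogenous claudin. These membrane proteins can form assemblies that survive electrophoresis, which is probably why claudin-23 can migrate at around 130 kDa in T84 cells while its monomer runs at 32 kDa. For that target, you would image the full lane and locate the band by knockdown. You are blotting only for ERK2, a soluble kinase that runs as a monomer on a reducing SDS gel whether it is native or transfected. The claudins in the lysate do not alter that.

Go ahead and heat equal amounts of protein in reducing sample buffer. Record a total protein stain after transfer, then cut and probe your strip. Measure the 42 kDa band on an unsaturated image, subtract background and divide by total lane protein. Express each culture relative to the day 3 mean.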